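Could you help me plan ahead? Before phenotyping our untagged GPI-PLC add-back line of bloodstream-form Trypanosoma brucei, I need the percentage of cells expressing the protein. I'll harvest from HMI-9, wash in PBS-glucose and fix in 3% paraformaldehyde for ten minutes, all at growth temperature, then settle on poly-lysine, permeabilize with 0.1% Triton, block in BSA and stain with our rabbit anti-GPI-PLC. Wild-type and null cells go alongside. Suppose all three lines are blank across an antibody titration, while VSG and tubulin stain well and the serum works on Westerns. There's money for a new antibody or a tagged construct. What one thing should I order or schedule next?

A blank wild type would put the fault in detection, so it would tell you nothing about the add-back. Wild-type bloodstream forms express GPI-PLC, and its concentration along the flagellar membrane should make it visible despite being much scarcer than VSG. Your titration would also make a poor dilution unlikely.

The serum might recognize only denatured protein, which would explain the Westerns and argue for a new antibody. But that assumes the antigen is still on the slide and accessible, and your staining controls cannot show this. Tubulin belongs to a cytoskeleton that survives detergent even unfixed, while VSG forms a dense, exposed coat that crosslinks readily. GPI-PLC is an acylated, membrane-associated protein that Triton solubilizes. Ten minutes of formaldehyde could secure both controls while leaving it free to wash away. Warm fixation could also mask its epitopes. The Western sample undergoes neither treatment, so the preparation remains as plausible a culprit as the serum.

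That matters for how you spend the money. If the protein is extracted, a new antibody will be just as blank. A tagged version could be lost in the same way, and would in any case give you the percentage of expressing cells in a different transfectant from the one you intend to phenotype.

I would schedule one fixation and permeabilization comparison, using your existing serum on wild-type and null cells. Run the present protocol beside cells chilled and fixed for longer on ice, splitting each between Triton, mild saponin and no detergent. Include a cold methanol slide, which precipitates protein and may expose the epitopes a blotting serum prefers. Then count the add-back under whichever condition stains essentially every wild-type cell and leaves the null dark.

I think recovering a signal is somewhat more likely than not, though the serum could still prove unsuitable for microscopy. I am much surer that these two days at the bench should come before either purchase.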